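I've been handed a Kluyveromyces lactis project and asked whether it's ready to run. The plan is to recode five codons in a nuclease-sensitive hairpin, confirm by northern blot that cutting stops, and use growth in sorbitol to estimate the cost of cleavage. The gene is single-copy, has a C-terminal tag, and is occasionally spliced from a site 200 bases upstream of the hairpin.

I notice that our only check asks whether the old signal has gone. Such a check is blind to anything the replacement text says, including a new instruction to throw the message away.

That upstream site is a donor, and five new codons might hand it an acceptor. Diverted RNA would probably decay, growth would recover incompletely, and I'd price cleavage too cheaply. This is known from just one Saccharomyces gene, so I can only suspect it here.

Not ready, then: an unchanged protein and a clean blot don't exclude a newly created decay route. I'll inspect the recoded region and its flanks for acceptor motifs and change any offending codons. I'll add a three-codon deletion at the tip, checking that it stops cutting and leaves a working protein. RT-PCR from before the donor to beyond the edit and native acceptor should show any new junctions. If the recoded strain lags, I'll disable the donor in both mutants and wild type to see whether the missing rescue returns. My estimate will come from an allele with no added junctions.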